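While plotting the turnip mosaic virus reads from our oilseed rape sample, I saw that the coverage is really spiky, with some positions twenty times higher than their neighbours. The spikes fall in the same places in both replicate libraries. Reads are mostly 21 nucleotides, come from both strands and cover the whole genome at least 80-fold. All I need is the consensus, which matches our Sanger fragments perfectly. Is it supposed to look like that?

Yes, that is what normal viral small RNA coverage looks like, and your consensus is well supported. Mostly 21-nucleotide reads from both strands are the signature of the plant dicing viral double-stranded RNA, and twentyfold jumps between neighbouring positions are routine.

The spikes arise because Dicer processing and Argonaute loading favour certain sequences, and the library ligases add preferences of their own. These biases depend on sequence, so they recur in replicates. With at least 80-fold coverage everywhere and perfect Sanger agreement, you have no reason to resequence or flatten the peaks.

To finish the job:

1. Combine the replicates and call the majority base without removing duplicates, since identical small RNA reads are expected.
2. Remap to that consensus once, if you haven't already, to clear any bases inherited from the reference.
3. Check that the polyprotein translates as one uninterrupted reading frame before you deposit it.

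If you need a figure, a log scale will keep the peaks from hiding the rest of the coverage.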